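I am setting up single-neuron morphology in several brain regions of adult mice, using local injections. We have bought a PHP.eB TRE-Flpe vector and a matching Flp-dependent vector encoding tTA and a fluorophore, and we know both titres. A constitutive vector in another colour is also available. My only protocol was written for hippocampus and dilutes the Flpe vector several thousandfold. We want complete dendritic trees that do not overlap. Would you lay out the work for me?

Give each region its own mixture. Labelling begins only when leaky expression from the Flpe driver recombines the tTA amplifier and starts positive feedback. The chance of this varies so much between cell types that a hippocampal recipe can fall 30–300 times short on driver in Purkinje cells.

1. Set starting driver:amplifier ratios of 1:10,000–1:1,000 for CA1, about 1:300 for cortex and about 1:30 for Purkinje cells.

2. Work out each ratio as (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume).

3. Hold the amplifier at around 60% of the volume. For equal titres, 3 µl of amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted constitutive marker make 1:30. Avoid diluting the finished mixture, because switching on declines nonlinearly as genomes per cell fall.

4. Test a ratio on either side, with replicates, changing nothing but the driver. For Purkinje cells, use 1:10, 1:30 and 1:100. For an untested cell type, cover several orders of magnitude, including driver-rich mixtures.

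5. Inject about 250 nl and image native fluorescence three weeks later.

6. Score labelled cells as a fraction of marker-positive target cells. If the marker is strong and labelling scarce, raise the driver. If the marker is weak, investigate delivery or tropism. Consider another serotype for cells that remain unlabelled.

7. Select the ratio giving separable arbors slightly away from the centre, where density peaks. At 1:30, expect very roughly one in ten transduced Purkinje cells, sometimes just one or two per section.

The cerebellar guidance rests on little evidence, so let your own pilot decide. Do not carry these ratios over to Cre drivers, which can label more densely. Retro-orbital delivery and dividing cells are unsuitable. In longer experiments, check cell health, because sustained tTA and Flpe may be toxic.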